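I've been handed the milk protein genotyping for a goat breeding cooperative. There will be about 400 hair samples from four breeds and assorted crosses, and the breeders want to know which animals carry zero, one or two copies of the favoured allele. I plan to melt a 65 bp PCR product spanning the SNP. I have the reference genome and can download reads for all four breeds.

My first job is to align those reads, since one reference won't show me where these goats differ. I would ordinarily worry only about the bases where extension starts. But in pummelo, a second heterozygous position under even the 5' end of a primer can warp a heterozygote's curve enough to make it hard to score. How often that matters in goats is something I can't assume either way, and moving a primer before ordering costs little. I'll keep every base of both primers off known variants and draw up a backup pair.

Next I need a pilot of roughly two dozen animals spanning the breeds. I'll count heterozygote shapes in both normalised and derivative plots. I'll also sequence animals from each cluster with outside primers, including apparent homozygotes, because a completely missed allele would hide there.

Rare shapes could turn up on any later plate. Those animals stay uncalled until I've rerun them with an ordinary heterozygote and both homozygotes. A one-off gets no redesign. If a second shape repeats, I'll retire the pair and validate the backup.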